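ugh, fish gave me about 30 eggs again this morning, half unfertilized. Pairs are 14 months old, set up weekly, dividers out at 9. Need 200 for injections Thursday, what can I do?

Your best bet for Thursday is to set up many more crosses and borrow younger fish, ideally 4 to 10 months old. Zebrafish at 14 months can still breed well, but small clutches with poor fertilization most likely mean yours are past their peak. Weekly mating is fine.

- Borrow young males first if you can't replace both sexes, since they may rescue fertilization. Choose round-bellied females, and rest the ones that laid today.
- Set up 15 to 20 tanks on Wednesday, an hour or so after the last feed, with two females and one male each. At today's yield you'd need about 14 clutches for 200 fertilized eggs, and some tanks won't lay.
- Feed two or three times daily until then, including brine shrimp. Underfeeding is the next likeliest cause, though the full benefit takes a couple of weeks.
- Check when the lights actually come on. If it's 9, your timing is fine, but if it's 7 or 8, pull the dividers earlier, within about 15 minutes of dawn. Look for stray light at night too.
- Move the fish into fresh system water at 27 to 28°C that morning, and tilt the insert to make a shallow end. Breeding tanks on a bench can get surprisingly cold overnight.

Pull dividers from four or five tanks at a time and collect every 15 to 20 minutes, so the eggs are still at the one-cell stage when you inject. If a tank does nothing in half an hour, swap the male. Aim for 400 eggs to cover the unfertilized ones.

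To find the cause, cross a few of your females to young males and your males to young females. Whichever cross stays poor identifies the sex to replace. If everyone's fish are struggling, have the facility check temperature, pH, conductivity and nitrogen waste.

As insurance, ask a neighboring lab today for spare Thursday clutches, and start raising replacements now, since they'll take about three months.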